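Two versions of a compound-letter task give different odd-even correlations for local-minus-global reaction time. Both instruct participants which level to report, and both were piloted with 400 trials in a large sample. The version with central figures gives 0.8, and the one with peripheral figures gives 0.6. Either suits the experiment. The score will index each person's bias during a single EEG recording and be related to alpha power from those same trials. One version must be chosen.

Choose the central version. Split-half rankings can mislead when a score must hold across days, because directed-task bias can be consistent within a sitting yet much less stable than undirected matching bias. Here, bias and EEG come from the same trials, so that day's state is part of what you want to measure and stability never enters. The estimates also rest on ample data. Apply the usual correction, 2h/(1+h), to each split-half correlation h, obtaining about 0.89 and 0.75. Proceed with the higher one and report its reliability in your final sample.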